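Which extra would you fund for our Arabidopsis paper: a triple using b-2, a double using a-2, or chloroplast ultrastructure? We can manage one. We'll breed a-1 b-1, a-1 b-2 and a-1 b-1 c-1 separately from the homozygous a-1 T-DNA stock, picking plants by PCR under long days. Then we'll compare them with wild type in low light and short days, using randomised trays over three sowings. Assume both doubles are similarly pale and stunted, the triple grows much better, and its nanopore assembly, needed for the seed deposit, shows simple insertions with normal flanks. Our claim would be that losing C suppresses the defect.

Two similarly sick doubles look like independent confirmation, but they are independent only for B. Both get a-1 from the same stock, as does the triple. Suppression by loss of C requires that the triple still carries whatever makes the doubles sick. Has that been shown?

T-DNA stocks can harbour additional mutations or rearrangements, including large duplications near the insertion, and homozygosity by PCR does not make a stock uniform for them. Because the three lines are bred separately, both doubles could inherit such a lesion while the triple loses it through segregation or recombination. The triple would then grow better with no contribution from C. Selection under long days could leave this unnoticed if the defect emerges mainly in low light and short days.

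Doesn't the nanopore assembly exclude that? It describes only the healthy triple. Simple insertions and normal flanks are expected both if suppression is real and if that line escaped a lesion present in the unsequenced doubles. Randomised trays and three sowings deal with position and batch effects, but an inherited difference would persist through them all.

A triple using b-2 would provide another instance of rescue, which has some value. However, it varies the gene already supported by two alleles and draws on the a-1 stock again, leaving the cause of the defect uncertain. Ultrastructure would describe the pale chloroplasts in more detail without identifying the responsible mutation.

A double using a-2 tests the shared weak point directly. If it is similarly pale and stunted, the defect very probably comes from losing A and B. The triple is known to carry both disruptions, so its recovery would then support suppression, although it still rests on one C allele. If the new double is healthy despite a-2 being a comparable knockout, the defect is probably peculiar to a-1 or its background, and you should withhold the suppression claim.

Fund the double using a-2, and grow it alongside the other lines.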